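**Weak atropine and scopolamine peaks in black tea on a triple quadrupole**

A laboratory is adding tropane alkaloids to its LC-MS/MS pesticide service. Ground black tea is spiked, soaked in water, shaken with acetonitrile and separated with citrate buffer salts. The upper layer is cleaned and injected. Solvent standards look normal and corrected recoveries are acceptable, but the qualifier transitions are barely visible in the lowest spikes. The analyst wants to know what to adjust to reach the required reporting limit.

**Likely cause.** Suspect the soak first. Citrate-buffered QuEChERS holds the pH at about 5 to 5.5, where both alkaloids are over 99% protonated. They probably stay largely in the discarded water layer, whichever detector follows. Water may also extract more compounds that suppress ionization. Internal standards suffer the same losses, so corrected recoveries can remain near 100%.

**Remedy.** Start with acetonitrile alone.

1. Weigh 2.5 g of dry powder and add isotope-labeled atropine and scopolamine.
2. Add 20 mL of acetonitrile and no water. Vortex for one minute, then shake for 30 minutes.
3. Add about 1.6 g of magnesium sulfate, sodium chloride, trisodium citrate and disodium citrate, mixed 4:1:1:0.5.
4. Vortex for one minute and centrifuge for five minutes at about 3,600 × g.
5. Mix 6 mL of extract with 150 mg of primary secondary amine sorbent and 900 mg of magnesium sulfate. Centrifuge again.
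6. Evaporate 5 mL under nitrogen at 40 °C, redissolve in 250 µL of methanol, filter and inject.

**Confirmation.** Prepare blank tea with and without water, keeping the acetonitrile volume equal. For each version, record raw areas for a spike added before extraction (A), a spike added afterward (B) and a solvent standard (C), all at the same nominal final concentration. A/B is absolute recovery, and B/C below one indicates suppression. Restore the soak only if these measurements favor it.

**Cautions.** Support for omitting water is thin and rests mainly on spiked green tea, so establish your own quantification limits in black tea. Alkaloids enclosed in weed fragments may be harder to release than spikes. Check naturally contaminated or reference material against an acidified aqueous methanol extraction. This advice does not exclude water from alkaline partitioning or from extractions that never separate into layers.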